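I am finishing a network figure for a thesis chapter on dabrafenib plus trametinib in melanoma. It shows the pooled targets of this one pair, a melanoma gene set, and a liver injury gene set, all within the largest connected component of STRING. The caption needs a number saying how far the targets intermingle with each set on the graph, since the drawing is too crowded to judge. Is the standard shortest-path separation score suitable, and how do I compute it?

Data like these arise by placing drug target annotations and curated gene lists on a graph of protein associations. The distances depend on where those proteins fall, how many there are, and how well connected they are.

Trouble comes when such distances are compared across drug pairs to infer risk. Synergistic anticancer pairs without warnings tend to be nearer than antagonistic, flagged pairs to both disease and toxicity genes, possibly because their targets are more numerous or central. For that task, network propagation followed by enrichment distinguishes the signals better, although cardiotoxicity and neurotoxicity can stay reversed.

You have one fixed target set, and your caption describes the graph itself. No pairs are being ranked and no risk is being inferred. Separation measures just what you want, so go ahead.

1. Use the same graph as in the figure. Call the pooled targets A, counting each protein once, and call the melanoma genes B.
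2. For every member of A, find the shortest path to the nearest other member of A. Average these lengths to get d_AA, and do likewise within B for d_BB.
3. For every member of A, find the distance to the nearest member of B, and for every member of B, the distance to the nearest member of A. Average all of these to get d_AB. A protein in both sets contributes zero here.
4. Calculate s = d_AB − (d_AA + d_BB)/2.
5. Repeat with the liver injury genes as B.

A negative value means that the two sets occupy overlapping network neighborhoods, while a positive value means that they are topologically separated. Put both values in the caption, along with the set sizes, the number of shared proteins, the STRING version, and your edge threshold. That gives readers what they need to interpret the crowded drawing and reproduce your numbers.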